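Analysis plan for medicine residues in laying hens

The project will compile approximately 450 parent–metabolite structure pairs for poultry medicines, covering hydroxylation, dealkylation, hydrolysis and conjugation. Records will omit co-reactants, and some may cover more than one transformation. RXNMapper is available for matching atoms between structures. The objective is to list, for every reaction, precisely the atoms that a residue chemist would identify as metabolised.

The mapper will be selected before bulk annotation. In the mammalian MetaQSAR database, labelling RXNMapper's changed atoms gives exact expert agreement for about half of reactions, compared with two thirds for LocalMapper or maximum common substructure (MCS) alignment. MCS followed by the AutoSOM chemical rules exceeds 90% there. Transfer to birds remains an open question, and a comparable shortfall would misplace many sites.

An analyst will first exclude records combining several reactions, which AutoSOM cannot detect. About 100 pairs, including hydroxylations, will then be processed with both RXNMapper and MCS, and the maps will be inspected wherever labels disagree.

RXNMapper will be retained if disagreement is rare, although agreement between tools does not prove correctness. MCS will replace it if MCS resolves its mapping errors. Where both are wrong, remapping with co-reactants restored will be attempted, and remaining failures will be labelled manually. Where correct maps produce inappropriate sites, the labelling rules will be revised.

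Because rules supply most of the improvement in MetaQSAR, revision will start from this sequence.

1. Charges and tautomers will be standardised, and pairs tested for addition or elimination of non-hydrogen atoms.
2. Additions will be assigned to atoms acquiring a neighbour. Glutathione conjugates will be identified first and assigned to the atom accepting sulfur.
3. Eliminations will be assigned to the departing carbon at the cleavage, or the retained neighbour of a departing heteroatom. Ester hydrolyses will be assigned to the carbonyl carbon.
4. Other reactions will be classed as complex. Matching skeletons will be labelled by hydrogen or charge changes, and the remainder by changed environments under a relaxed MCS.
5. Symmetry-equivalent atoms will be added.

Manual review will prioritise complex reactions. Separately, a chemist will check 140 randomly drawn reactions, giving a 95% margin of five percentage points if accuracy is near 90%. Exact, partial and neighbour-only matches will be reported separately, since pooling overlaps conceals RXNMapper's disadvantage in MetaQSAR. Exact agreement will be the primary measure.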